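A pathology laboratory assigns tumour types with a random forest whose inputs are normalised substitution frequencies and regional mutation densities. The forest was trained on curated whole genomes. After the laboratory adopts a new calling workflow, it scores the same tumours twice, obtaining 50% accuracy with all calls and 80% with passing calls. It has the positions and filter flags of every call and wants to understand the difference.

**1. What should the laboratory suspect first, and why?**

It should suspect one systematic, context-specific artefact. Assuming that the damage is spread evenly can underestimate the benefit of one removal severalfold. A recurring false call probably distorts both sets of features, since it dilutes real substitution frequencies and also occupies genomic positions. Neural networks are vulnerable too, so replacing the forest is no dependable cure.

**2. How can it find the culprit?**

It should compare failed, passing and training spectra across the 96 trinucleotide classes, type by type. Classes in excess across unrelated tumours should be checked for single-base repeats. It should then drop each candidate's failed calls separately and rescore the same forest. The winner must hold up in reserved tumours and beat an equally large removal of other failed calls.

**3. What result would show concentrated damage?**

If accuracy after removal is A percent, the share recovered is (A − 50) / (80 − 50). Reaching 74% would mean four-fifths. That size is plausible but thinly supported, so it must be measured locally. Because recovery is partial, routine reports still need full filtering.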